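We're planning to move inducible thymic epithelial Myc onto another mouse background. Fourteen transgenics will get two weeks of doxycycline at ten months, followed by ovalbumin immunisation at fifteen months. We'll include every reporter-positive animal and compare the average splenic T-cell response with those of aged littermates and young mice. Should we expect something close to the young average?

Your inclusion rule uses a marker that could be shared by two biologically different states. Whenever such states are counted together, a shift in one is muffled by the other. Neuropathologists can overlook the loss of a mature enzyme in this way, because their antibody also stains the immature form that accumulates.

Your reporter likewise marks both regrown and unregrown thymi. In the original model, it is expressed equally in both, and only about a third of mice regrow. That estimate is loose and the reason unknown, so your background could differ. Still, I suspect that your average will sit nearer the aged controls, even if regrowth helps considerably.

Settle the rate with an unimmunised pilot, using the same animals to calibrate ultrasound volume against thymic cellularity. Provisionally allow at least 42 induced mice for fourteen responders. Scan shortly before immunisation, applying a preset cutoff such as the volume corresponding to 1.5 times aged-control cellularity. Then estimate the response separately for enlarged mice, unenlarged mice and each set of controls.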